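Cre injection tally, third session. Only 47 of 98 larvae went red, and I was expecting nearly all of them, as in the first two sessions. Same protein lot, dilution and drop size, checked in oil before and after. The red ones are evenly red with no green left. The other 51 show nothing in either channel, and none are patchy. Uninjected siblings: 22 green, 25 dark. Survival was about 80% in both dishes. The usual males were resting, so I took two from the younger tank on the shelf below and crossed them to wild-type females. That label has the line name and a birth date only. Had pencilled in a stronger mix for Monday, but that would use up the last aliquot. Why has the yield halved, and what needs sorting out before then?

The yield has almost certainly halved because the two younger males are heterozygous for the reporter. The uninjected siblings give it away: 22 of 47 are green, or 47%, matching the 48% that went red after injection. The 51 dark larvae simply didn't inherit the reporter, since a carrier that escaped Cre would still be green. The usual males are presumably homozygous, which would explain the first two sessions.

The injections themselves worked. All 47 visible carriers switched evenly, with no green left, and survival matched the controls. A stronger mix can't improve on that, so I'll drop it, keep the same dilution and drop size on Monday, and avoid spending the whole last aliquot.

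What needs sorting out is the fathers. I'll look up the younger tank's parents in the stock records and label it as presumed heterozygous, with today's counts. If it came from an outcross, all its carriers will be heterozygous. If it came from an incross, there may be homozygotes worth finding by crossing males singly to wild types and scoring about 20 embryos each. All green indicates a homozygote, and about half green a heterozygote. PCR for the transgene on a few dark larvae would exclude silencing, but with such a clean half split it isn't needed before Monday.

For Monday, I'll use the usual males if they are rested, after checking that their earlier uninjected clutches were all green. Otherwise the younger ones will do, provided I inject twice as many eggs. At 80% survival, that means about 250 eggs for 100 red larvae. I'll keep an uninjected dish from each cross and record switching as a fraction of carriers, which makes this session 47 of 47. More Cre also needs ordering or preparing now, so I can compare the new lot with the old before it runs out.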